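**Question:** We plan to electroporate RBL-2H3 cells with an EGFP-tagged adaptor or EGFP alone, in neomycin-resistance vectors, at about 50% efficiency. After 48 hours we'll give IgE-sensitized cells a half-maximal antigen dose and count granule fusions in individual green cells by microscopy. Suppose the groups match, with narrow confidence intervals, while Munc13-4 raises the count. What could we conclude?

**Best answer:** You might fear a saturated response, but half-maximal stimulation leaves room for an increase.

A negative result after incomplete delivery can be misleading, because unaffected cells water down the signal. That happens in whole-well RBL-2H3 release assays, where untransfected cells secrete too. For those, 0.6 mg/ml G418 during hours 24 to 48 can raise expressers from half to nearly 90% and uncover an effect.

The missed cells must enter the measurement to dilute it, though, and you count events only in identified transfectants. Run the experiment without selection. Matching counts would mean that overexpressing this fusion has no appreciable effect on granule fusion under your conditions, within the bounds of your intervals.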